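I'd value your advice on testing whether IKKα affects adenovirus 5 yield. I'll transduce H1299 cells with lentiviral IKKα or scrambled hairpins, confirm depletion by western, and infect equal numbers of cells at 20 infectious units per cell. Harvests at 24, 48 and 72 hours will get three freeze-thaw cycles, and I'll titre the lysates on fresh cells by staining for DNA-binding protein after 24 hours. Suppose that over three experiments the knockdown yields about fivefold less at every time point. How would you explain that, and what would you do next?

If this result misled me despite a convincing western, where would the error hide? I would first wonder whether the knockdown cells simply grow more slowly or are less healthy. But equal numbers are infected, and 20 infectious units per cell reaches essentially all of them, after which division largely stops. A fivefold gap at 24 hours would need over two extra doublings in the controls, or the loss of most knockdown cells. The first is implausible and the second would be obvious, and a growth difference should also widen with time.

The other thing the western cannot see is an off-target hairpin effect. That is possible with any single sequence, but it becomes unlikely if independent hairpins agree.

I would read the result as IKKα supporting productive adenovirus 5 infection in H1299 cells. The deficit persisting to 72 hours suggests lower output per cell rather than a simple delay. Next I would confirm it by rescue with hairpin-resistant IKKα, comparing wild-type and kinase-dead versions and recording viable counts at harvest. Then I would locate the affected step by measuring incoming genomes at about two hours, E1A and other early transcripts, genome replication by qPCR, and late proteins such as hexon.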